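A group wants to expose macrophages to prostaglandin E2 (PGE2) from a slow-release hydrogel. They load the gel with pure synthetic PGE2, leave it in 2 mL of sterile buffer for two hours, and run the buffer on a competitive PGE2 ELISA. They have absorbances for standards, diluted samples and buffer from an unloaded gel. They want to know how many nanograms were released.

Read the concentration from the ELISA standard curve and multiply by dilution and volume. This follows from how the signal arises.

Anything that occupies the antibody displaces labeled tracer, so approximately:

Apparent PGE2 = true PGE2 + Σ(fᵢ × Cᵢ).

Here Cᵢ is the concentration of each related lipid and fᵢ is its fractional cross-reactivity. Activated macrophages release PGD2, thromboxane and other cyclooxygenase products, which probably explains why their supernatants can read high. Findings vary between laboratories, so such samples need checking by liquid chromatography with tandem mass spectrometry, using a deuterated internal standard.

This buffer, however, received only synthetic PGE2 and never touched cells. Nothing made those other lipids, so the sum vanishes and apparent PGE2 equals true PGE2. Therefore:

Released PGE2 (ng) = interpolated concentration (ng/mL) × dilution factor × 2 mL.

Fit the standards with a four-parameter logistic curve, use dilutions within its working range, and confirm that the unloaded gel's buffer reads as blank. Then report the result as PGE2.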